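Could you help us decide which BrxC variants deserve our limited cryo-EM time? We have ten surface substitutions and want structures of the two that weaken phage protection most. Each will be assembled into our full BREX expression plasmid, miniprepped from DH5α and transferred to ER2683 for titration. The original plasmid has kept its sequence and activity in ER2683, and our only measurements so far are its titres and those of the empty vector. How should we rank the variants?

Change the first transformation before ranking anything. A cloning strain may tolerate only damaged copies of an active defence operon, so your most striking variants could owe their phenotypes to mutations elsewhere. Whether DH5α does this is unknown, so put the assemblies straight into ER2683, including a wild-type control. Sequence several complete plasmids for each. If different disabling changes keep appearing, suspect the host early. For intact clones, divide the empty-vector titre by the variant's titre in at least three biological replicates, and shortlist the two with the lowest protection.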